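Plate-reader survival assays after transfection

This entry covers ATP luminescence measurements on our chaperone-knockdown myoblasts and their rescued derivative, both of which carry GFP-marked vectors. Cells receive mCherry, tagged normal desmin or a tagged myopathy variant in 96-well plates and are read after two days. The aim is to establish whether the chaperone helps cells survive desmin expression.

A control well's signal can fall selectively in chaperone-depleted cells, because even benign proteins may overload them.

1. Include reagent-only wells for each derivative, to provide a baseline without added expression.
2. Divide every construct's blank-subtracted luminescence by its own line's baseline. Include mCherry and normal desmin, since their toxicity is otherwise invisible.
3. Use ratios to mCherry only if it scores near one throughout, because a lowered denominator masks sensitivity and rescue.
4. Otherwise, report all the step 2 values together, so readers can see the cost of expression itself.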